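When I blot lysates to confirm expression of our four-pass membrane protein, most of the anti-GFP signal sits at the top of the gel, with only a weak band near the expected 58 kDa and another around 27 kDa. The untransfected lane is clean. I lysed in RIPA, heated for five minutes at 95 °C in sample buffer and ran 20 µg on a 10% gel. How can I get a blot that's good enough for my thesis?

Stop boiling the samples. Multipass membrane proteins often aggregate at 95 °C and stay at the top of the gel. The 27 kDa band is probably free GFP released by proteolysis.

Make fresh lysate in cold RIPA with protease inhibitors, extract on ice for 30 minutes and clear at about 16,000 g for 15 minutes at 4 °C. Add sample buffer to a final 2% SDS and 50 to 100 mM DTT. Compare aliquots held at room temperature for 30 minutes, 37 °C for 30 minutes and 70 °C for 10 minutes, with one boiled lane for reference. Load 5 to 10 µg on the same 10% gel. I'd expect one of the two cooler conditions to work best. Previously boiled samples are unlikely to recover.

If signal remains at the top, try extracting in 1% DDM or adding 4 to 6 M urea to the sample buffer without heating. Transfecting less DNA also helps if the protein is aggregating inside the cells.

Without boiling, GFP can stay folded, so the fusion may run somewhat below 58 kDa. If the 27 kDa band persists despite inhibitors, cleavage probably happens before lysis. A faint band is common and acceptable in a thesis, so show it along with the untransfected lane, but a strong one means that some fluorescence in your images may be free GFP.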